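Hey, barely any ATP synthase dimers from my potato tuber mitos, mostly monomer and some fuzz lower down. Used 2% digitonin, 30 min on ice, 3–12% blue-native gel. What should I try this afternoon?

My best bet is too much detergent for the amount of protein. Plant ATP synthase dimers are fragile, and the ratio matters more than the percentage: 2% is 20 g/g at 1 mg/ml protein, but only 4 g/g at 5 mg/ml.

This afternoon, take 100 µg aliquots of your freshest mitochondria and try 1, 2.5 and 5 g/g digitonin beside your current condition. Use 20 µl of 30 mM HEPES pH 7.4, 150 mM potassium acetate and 10% glycerol, with PMSF. Add lanes with Triton X-100 at 0.25 and 0.5 g/g, since low Triton can preserve plant dimers. Give them 15 minutes on ice, spin at 18,000 g for 20 minutes and load straight away.

Coomassie is the next suspect, as it can split dimers and, in some samples, detach F1 from Fo. Add it just before loading, at about an eighth of the detergent mass, run at 4°C, and switch to light blue cathode buffer a third of the way down.

The fuzz may be released F1, which an ATPase stain or beta subunit blot would identify. If it persists across the titration, or dimers stay faint, run one extract by both blue-native and high-resolution clear-native, which uses no Coomassie. Fuzz only on the blue gel points to the dye. If it's on both, suspect damage from freezing or phenolics, and make a fresh prep with PVP, BSA and cysteine. Even good potato preps give mostly monomer, though.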